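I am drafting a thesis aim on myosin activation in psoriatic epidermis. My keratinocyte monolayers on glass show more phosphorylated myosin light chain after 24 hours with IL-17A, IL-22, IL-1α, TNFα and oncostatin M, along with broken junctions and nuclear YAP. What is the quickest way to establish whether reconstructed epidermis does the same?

The customary shortcut is to repeat the experiment on skin-soft gels, but monolayers keep their increase there, whereas stratified epidermis can lose myosin phosphorylation within a day. Broken junctions and nuclear YAP accompany both outcomes, so they cannot decide the matter. Treat reconstructed tissue directly, beside monolayers, and stain phospho-Ser19 and phospho-Thr18/Ser19 myosin light chain. Express background-corrected intensity relative to each model's untreated control. Write your aim around weaker tissue staining and fragmented cell borders, and pilot it first, because the reversal has little support beyond one immortalized line.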